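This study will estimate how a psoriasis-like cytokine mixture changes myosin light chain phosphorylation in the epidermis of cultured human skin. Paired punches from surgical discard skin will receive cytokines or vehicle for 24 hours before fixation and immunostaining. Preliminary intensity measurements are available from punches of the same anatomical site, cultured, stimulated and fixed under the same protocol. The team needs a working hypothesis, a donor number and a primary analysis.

**Basis for planning.** Preliminary data can give the wrong direction when they come from keratinocyte monolayers and the target is stratified epidermis. These cytokines can raise phosphorylation in the former, even on soft substrates, and lower it in the latter. Here both stages use intact skin under one protocol. We will therefore take the hypothesis and variance directly from the preliminary punches, with no bridging experiment.

**Outcome.** The primary outcome will be background-subtracted mean phospho-Thr18/Ser19 intensity across the living epidermis. Fields will be averaged within each punch. Each donor will contribute one value, d = ln(treated/vehicle).

**Donor number.** We will calculate the standard deviation, s, of the preliminary d values and choose a target difference, δ, that is biologically meaningful and plausible given their mean. For 80% power at a two-sided 5% level, the starting estimate is n = (1.96 + 0.84)² × s²/δ². We will refine it using the t distribution and allow for damaged punches and uncertainty in s.

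**Sample handling.** Punches will be randomized within donor. Each pair will have the same delay before fixation and share a staining run, because handling affects phosphoprotein preservation. An analyst unaware of treatment will outline the epidermis. IL-8 induction will document stimulation.

**Primary analysis.** We will test mean d against zero with a two-sided t test, after inspecting the values for severe departures from normality. We will exponentiate the mean and its 95% confidence limits to report a fold change.

**Secondary analyses.** Phospho-Ser19 intensity, individual layers and the continuity of cell outlines will be summarized by donor and labeled as exploratory.

**Interpretation.** Conclusions will concern phosphorylation staining in explants under this stimulus at 24 hours. They will make no claim about mechanical force, which staining does not measure.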